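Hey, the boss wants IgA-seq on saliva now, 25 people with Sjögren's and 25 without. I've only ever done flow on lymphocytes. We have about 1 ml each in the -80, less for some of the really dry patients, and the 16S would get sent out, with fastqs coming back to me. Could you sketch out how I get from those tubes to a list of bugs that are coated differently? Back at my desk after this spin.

You'll sort each sample into IgA-positive and IgA-negative bacteria, sequence both, and compare enrichment between groups. Practise on spare frozen saliva first.

1. Thaw on ice, mixing patients and controls in every batch. Dilute in filtered PBS, vortex and strain at 40 µm.
2. Pellet at 10,000 g for 5 minutes, wash twice and save a tenth as presort material. Keep the first supernatant for total IgA.
3. Block, then stain with APC anti-human IgA for 30 minutes on ice, titrating around 1:50. Wash and add SYTO BC. Include unstained and isotype controls.
4. Unlike lymphocytes, bacteria need log scatter and a fluorescence trigger. Collect 200,000 to 500,000 per gate, recording percent positive.
5. Extract with bead beating and send all three fractions, plus sheath and extraction blanks, for V3-V4 sequencing. Warn the provider about low biomass, and ask for similar depths across fractions.
6. Record each sample's log2(positive reads / negative reads) from the raw fastqs, since unequal depth can shift coating scores even after rarefying. Run the fastqs through DADA2, assign taxonomy with eHOMD, screen with decontam and calculate probability ratios with IgAScores.
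7. Compare genera present in at least half the subjects using Wilcoxon tests with Benjamini-Hochberg correction. Recheck hits adjusting for batch and salivary flow, since dryness itself changes the microbiota. Report them with and without the read ratio as a further covariate, and be wary of any that vanish.

Small volumes often suffice, so count before excluding anyone. If your facility won't sort bacteria, use anti-APC magnetic beads.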